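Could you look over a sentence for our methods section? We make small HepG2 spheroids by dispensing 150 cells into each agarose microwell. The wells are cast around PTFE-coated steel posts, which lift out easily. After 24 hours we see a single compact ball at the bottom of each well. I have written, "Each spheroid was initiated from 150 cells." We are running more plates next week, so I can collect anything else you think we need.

For now, write, "We seeded 150 cells per well and did not measure incorporation." Even coated posts can damage the gel as they come out, creating crevices that hold perhaps a tenth to half of the cells. The others still compact normally. Waiting 24 hours won't solve this, since most trapped cells can stay put for days. The size of the loss is not well documented, so find yours next week.

1. Establish actual delivery by counting roughly ten dispenses while stirring the stock.
2. Most importantly, inspect the entire wall, from the lip downward, in several wells per casting batch at your chosen time zero. Count every cell outside the spheroid, using a fluorescent label in spare wells if needed.
3. Subtract that count from delivery. This is your starting number, and its ratio to delivery is the fraction collected.
4. Confirm it with nuclear counts on a few very young aggregates.

Publish both seeded and starting numbers, including standard deviation, wells examined and timing. Your original sentence stands only if delivery is about 150 and essentially nothing is left outside.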